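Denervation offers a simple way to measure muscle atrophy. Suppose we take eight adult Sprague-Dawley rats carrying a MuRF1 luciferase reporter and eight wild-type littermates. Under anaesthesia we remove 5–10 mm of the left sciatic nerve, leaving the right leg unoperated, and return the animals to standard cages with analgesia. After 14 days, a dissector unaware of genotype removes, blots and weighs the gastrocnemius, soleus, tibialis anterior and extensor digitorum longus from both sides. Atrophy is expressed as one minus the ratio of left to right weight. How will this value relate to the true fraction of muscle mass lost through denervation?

I need the right muscle to represent what the left would have weighed with its nerve intact, so I first wonder whether it grows under extra load. The rat does shift its weight, but it has three sound limbs, still props itself on the fourth, and moves little in a standard cage. If the true loss were 50%, a 5% enlargement on the right would make it read about 52%. Reaching 60% would take 25% hypertrophy, which I would expect from something like synergist removal, and hardly from two weeks of limping. Ordinary growth is also small in adults over that time.

Then I go through the handling. Anaesthesia, analgesia and any dip in feeding reach both legs, so they largely cancel. The surgery is in the thigh, away from the weighed muscles, all four of which depend on the sciatic nerve, and the gap prevents useful reinnervation within 14 days. Blotting removes surface fluid from both sides alike. Tendon, connective tissue and water don't shrink in step with the fibres, so wet weight can slightly understate protein loss, but it remains a fair measure of mass.

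I also consider the reporter, which could reduce atrophy if its insertion disrupted a MuRF1 allele. That would be a real difference in mass lost, correctly measured, and the wild-type littermates are there to reveal it.

I therefore expect one minus the left-to-right ratio to be a good estimate of the true fraction lost, probably within a few percentage points. As a rough guide, I would expect losses of 30–55%, with soleus towards the upper end and extensor digitorum longus towards the lower. I would use the design as it stands and report each muscle separately by genotype.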